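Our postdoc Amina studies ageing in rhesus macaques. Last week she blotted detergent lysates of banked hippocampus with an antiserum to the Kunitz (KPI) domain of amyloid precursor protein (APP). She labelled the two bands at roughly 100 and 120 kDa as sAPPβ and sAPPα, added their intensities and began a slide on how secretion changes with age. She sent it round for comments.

Size cannot support those labels. In human cortex, anti-KPI can reveal a roughly 100 kDa band, perhaps APLP2 or immature APP, that both cleavage-specific antibodies miss. That evidence is limited, so Amina must assign the macaque bands herself. She should probe for KPI and cleaved sAPPα in two colours, run sAPPβ alongside, and quantify only the KPI band matching their upper signals. Her lysates also retain full-length APP, so the slide should say "APP-KPI immunoreactivity". Any claim about secretion needs support from the cleavage-specific antibodies themselves.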